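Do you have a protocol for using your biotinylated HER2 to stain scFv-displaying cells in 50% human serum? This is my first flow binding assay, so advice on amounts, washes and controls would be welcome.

I don't have a validated protocol for that particular HER2 preparation, but this is a standard starting point. Follow its datasheet for reconstitution. The key is to bind HER2 in serum, then wash before adding streptavidin, because serum biotin can interfere with detection.

Use 200,000 mammalian cells or a million yeast per well in a V-bottom plate, detaching adherent cells without trypsin. Wash in cold PBS with 0.5% BSA, spinning for 3 to 5 minutes at 300 g for mammalian cells or 2,500 g for yeast. Clear the serum at 10,000 g for 10 minutes. For mammalian cells, first heat it at 56 °C for 30 minutes to inactivate complement.

Resuspend cells in 50 µL serum plus 50 µL HER2 at twice the final concentration. Try eight threefold dilutions from 100 nM final, in duplicate, for an hour at 4 °C with gentle mixing. Wash three times with 200 µL cold buffer. Add 50 µL streptavidin-PE at about 2 µg/mL, plus an Alexa Fluor 647 antibody against your display tag, for 20 to 30 minutes on ice in the dark. Wash twice and resuspend in 200 µL, adding DAPI to exclude dead mammalian cells.

Run the same titration in buffer alone. In both conditions, include no-HER2 wells, nondisplaying cells with the highest HER2 concentration and an unrelated HER2 binder that doesn't bind albumin, such as trastuzumab scFv. Concentrated albumin can raise binders' signals while negatives stay flat, so use this reference to check whether serum does the same. A shared rise suggests an assay effect rather than tighter binding, and could hide partial inhibition.

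Collect 10,000 live, single, tag-positive cells and compare median PE after subtracting the no-HER2 background. If serum lowers the signal, try another pooled lot and check that tag staining is unchanged. For an accurate Kd near or below 1 nM, increase the volume and incubation time to avoid antigen depletion and reach equilibrium.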